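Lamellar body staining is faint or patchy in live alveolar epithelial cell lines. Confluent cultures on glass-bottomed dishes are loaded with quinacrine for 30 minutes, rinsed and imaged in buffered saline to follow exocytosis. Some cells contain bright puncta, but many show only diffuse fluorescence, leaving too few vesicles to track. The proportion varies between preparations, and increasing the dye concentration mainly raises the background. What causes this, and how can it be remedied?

Most likely, many of the cells have few mature lamellar bodies. Alveolar lines are poorly differentiated when newly confluent, and extra dye cannot label organelles that are absent. The causes to consider, in order, are:

1. The cultures are immature. Standardise seeding density, passage range and days after confluence. For A549, try two to three weeks at confluence in Ham's F-12, optionally with 100 nM dexamethasone for the last three days. A549 cultures this old can secrete less lipid and contain many dying cells, so check viability and compare exocytosis with dishes seeded a week before imaging.
2. The vesicles have lost acidity or dye. Quinacrine trapping needs a pH gradient, so load at about 1 to 2 µM, use warm saline containing glucose and calcium at pH 7.4, and image promptly. Rinse gently, since shear triggers exocytosis.
3. Illumination is damaging the vesicles. If puncta fade or burst as you watch, reduce the intensity and frame rate, and focus using transmitted light.

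To distinguish these, inspect a previously unilluminated field, then stain sister dishes with 50 nM LysoTracker and, after fixation, for ABCA3 or LAMP3. Good puncta in fresh fields implicate light. Absent marker-positive vesicles indicate immaturity, while vesicles that take up neither dye suggest poor acidification. If only LysoTracker works, switch to it, remembering that both dyes also label lysosomes.

If vesicles remain scarce, use primary type II cells within two days of isolation, with FM1-43 in the bath to report fusion.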